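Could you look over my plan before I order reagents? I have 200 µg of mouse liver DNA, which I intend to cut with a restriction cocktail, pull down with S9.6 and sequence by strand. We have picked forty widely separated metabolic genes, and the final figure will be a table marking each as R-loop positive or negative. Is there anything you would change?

Keep the restriction cocktail. It causes trouble when you need R-loop boundaries, because the captured fragments end at restriction sites. That job calls for mung bean nuclease, which cuts the junctions and spares hybrids, and S1 is no substitute there. Your table only asks which genes carry R-loops, and you have ample DNA, so wide peaks will do. Digest, purify, immunoprecipitate and sequence as you planned. Include an aliquot pretreated with RNase H, and score a gene as positive when it shows enrichment that this treatment erases.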